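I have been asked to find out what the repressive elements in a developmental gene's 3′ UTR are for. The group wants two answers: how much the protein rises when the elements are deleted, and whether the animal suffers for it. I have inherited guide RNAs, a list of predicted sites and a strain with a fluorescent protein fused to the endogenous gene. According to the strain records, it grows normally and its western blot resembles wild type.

The usual approach would be to edit the fluorescent strain and get both answers from it, but a normal-looking mutant would then be ambiguous. Either the excess is harmless, or the tag has blunted the protein enough to make it harmless. The records cannot settle this, since a partly active fusion could pass both checks.

So I need two sets of injections, one into the knock-in and one into untagged animals, with identical precise deletions made singly and together. I cannot expect to cross the tag away later. Both parents stay in as controls.

My expression figure will be the ratio of tagged mutant to tagged parent fluorescence, after subtracting background and matching stage and cell type. My verdict on phenotype will come from the untagged lines. I will grade the tagged ones alongside them and check that mRNA shifts similarly in both.

This fusion may be fine, as the evidence for masking is narrow. To find out, I will compare a moderate allele across backgrounds. A severe one could overwhelm both and falsely reassure me.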